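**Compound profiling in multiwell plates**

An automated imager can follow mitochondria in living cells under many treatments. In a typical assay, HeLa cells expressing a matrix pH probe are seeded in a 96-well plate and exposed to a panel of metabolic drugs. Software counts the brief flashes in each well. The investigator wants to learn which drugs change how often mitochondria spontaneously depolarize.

Each flash is a pH response to a depolarization. A drug, like a knockout, may suppress that response while depolarizations continue, so flash counts alone are ambiguous. Record TMRM and the pH probe together, at least once per second. Have the software detect reversible drops in TMRM alone, then test each for a simultaneous pH rise. Report depolarizations per cell per minute, which reflects initiation, and the fraction with flashes, which reflects the response. Because results vary among laboratories, confirm that this fraction is about 90% or higher in untreated wells.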